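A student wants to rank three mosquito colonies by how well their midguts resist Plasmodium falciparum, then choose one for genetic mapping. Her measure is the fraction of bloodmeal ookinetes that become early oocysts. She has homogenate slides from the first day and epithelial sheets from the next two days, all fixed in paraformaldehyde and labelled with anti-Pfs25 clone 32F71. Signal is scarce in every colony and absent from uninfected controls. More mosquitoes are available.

Question 1. Can she conclude that all three colonies are resistant?

Answer. No. This clone apparently loses its ability to detect ookinetes after paraformaldehyde, so susceptible colonies could give the same slides. Staining of fixed oocysts is not assured either, leaving both parts of her fraction unreliable. Negative controls measure background and say nothing about missed parasites. She should first stain one known infected sample in two portions, fixed and unfixed, beside uninfected material. Ookinetes from a bloodmeal will do. Epitope distortion is only a probable explanation, and shortening fixation is no guaranteed cure.

Question 2. How should she obtain the fraction?

Answer. For the denominator, she spreads a known share of gut homogenate on coated slides, air-dries it, gives it two minutes of ice-cold acetone and stains. She scales the count to ookinetes per gut.

For the numerator, she takes whole guts from the same cohort at 56–62 hours and labels them unfixed, using FITC-32F71 in detergent-free PBS, since Pfs25 lies on the surface. She titrates the antibody, initially allowing 30 minutes at room temperature, a duration adopted from homogenate work. After washing and oriented mounting, she promptly counts round, green-edged basal bodies within containment. She divides mean oocysts per gut by mean ookinetes per gut.

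Question 3. What should she check before choosing a colony?

Answer. Smears cannot show where parasites stop. That requires blood-filled guts at 28–32 hours, cut completely into oriented 2 µm serial sections, about 300–400 each. Using Giemsa at 400–1000×, she tracks individuals across sections and separates those awaiting entry, those in the epithelium and oocysts. Sheets using acetone, another antibody or staining before fixation would need their own validation.

She also counts oocysts conventionally on day 10. Many oocysts following blank early samples mean that detection failed, whereas a decline may reflect later parasite death.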